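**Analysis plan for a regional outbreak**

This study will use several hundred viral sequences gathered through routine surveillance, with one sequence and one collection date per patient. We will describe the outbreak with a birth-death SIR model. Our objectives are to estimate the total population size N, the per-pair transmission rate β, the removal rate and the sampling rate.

We will take removal and sampling rates from BEAST2, which estimates them better, and cross-check N and β by approximate Bayesian computation (ABC). Under default priors, version 2.1.3 can overstate N roughly fivefold and understate β roughly tenfold without any convergence warning. ABC tends to come much closer.

1. We will root and date a bifurcating maximum-likelihood tree.
2. Each proposal will generate ten trees, randomly pruned to our tip count. All trees will be ladderized and scaled to a mean branch length of one.
3. We will score similarity with a tree-shape kernel K, using decay λ = 0.35 and branch-length tolerance σ = 2. The score k will be the mean of K(A,B)/√[K(A,A)K(B,B)], where A is observed and B is simulated.
4. Using uniform priors and symmetric proposals, we will run 10,000 steps, accepting with probability min(1, exp[2(k_new − k_old)/τ]), where τ = 0.01 + 0.01·exp(−0.0025t) at step t.

Similar βN values with a higher N from BEAST2 would match the bias. Because reports of it are mixed, we will validate both pipelines on simulated alignments matching our design.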